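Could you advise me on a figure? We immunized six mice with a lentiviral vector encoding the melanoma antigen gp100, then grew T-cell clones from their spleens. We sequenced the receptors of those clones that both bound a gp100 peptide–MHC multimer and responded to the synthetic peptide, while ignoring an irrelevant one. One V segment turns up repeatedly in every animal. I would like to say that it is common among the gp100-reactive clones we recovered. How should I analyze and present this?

Writing that segment off as a vector effect would be a mistake. In unsorted blood, responses to the vector preparation can reshape the repertoire, so crediting the antigen requires sequenced empty-vector controls. You verified each clone's specificity before sequencing, which already settles attribution.

Go ahead with ordinary counting. Collapse identical receptors within each mouse, calculate the fraction of distinct clonotypes using each V segment, and plot all six animals separately with their clonotype totals. Describe the segment as common among recovered clones recognizing that epitope, noting that culture may favor some clones.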